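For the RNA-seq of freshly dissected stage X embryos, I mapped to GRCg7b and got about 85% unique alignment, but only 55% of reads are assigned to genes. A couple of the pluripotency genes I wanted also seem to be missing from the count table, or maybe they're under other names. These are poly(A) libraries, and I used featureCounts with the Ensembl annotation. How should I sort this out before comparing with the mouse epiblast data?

Your alignment is fine, and 55% assignment is lowish but probably fixable. Start with the featureCounts summary. If multimappers make up much of the loss, recalculate using unique reads only, since each reported alignment inflates the total. Then run one BAM with -s 0, 1 and 2. Most stranded kits need -s 2, while an unstranded library counted as stranded loses about half its reads. For paired data, use -p --countReadPairs. Also confirm that the GTF is for GRCg7b and that its sequence names match the BAM, including small chromosomes and scaffolds, because NCBI and Ensembl name them differently.

If NoFeatures still dominates, run RSeQC read_distribution and look in IGV. Reads just beyond gene ends suggest short 3′ UTR annotations, a familiar problem in chicken, and degraded RNA makes it worse. Intronic reads suggest pre-mRNA, while an even intergenic scatter suggests genomic DNA. Try the RefSeq annotation with matched chromosome names, and if that doesn't help, extend the gene models with StringTie using all samples. Around 65 to 80% assigned would be respectable.

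The missing genes are probably a naming problem, as featureCounts lists every annotated gene even at zero counts, and many chicken entries have an Ensembl ID but no symbol. The chicken counterpart of Oct4 is POU5F3, also called PouV and sometimes labelled POU5F1. For anything you can't find, including NANOG, take the coordinates from NCBI Gene or BLAST the known transcript against GRCg7b, then see which model overlaps. If there is coverage but no model, add the RefSeq one and recount.

For the mouse comparison, use one-to-one orthologues from BioMart, joined by ID, and add the POU5F3 and Pou5f1 pairing by hand, noting that they are paralogues. Compare within-species ranks or gene set scores rather than raw counts. Whole stage X embryos also include area opaca and early hypoblast, so some extraembryonic signal is expected against purified mouse epiblast.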